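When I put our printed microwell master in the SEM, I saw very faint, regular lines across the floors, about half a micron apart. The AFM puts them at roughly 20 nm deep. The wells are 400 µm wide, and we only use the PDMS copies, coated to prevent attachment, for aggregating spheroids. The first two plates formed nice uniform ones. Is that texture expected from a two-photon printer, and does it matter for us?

Yes, that texture is expected, and it shouldn't matter for your spheroids. A two-photon printer builds surfaces from overlapping scan lines, which leave slight ridges at the hatch spacing. Half a micron is a typical setting, and 20 nm is a good finish. If you'd like to confirm it, the hatch distance in your job file should match the spacing you measured.

PDMS can reproduce features that small, so the lines are probably on your copies too. Cells can respond to nanoscale grooves, but they do so by attaching and spreading on them, which your coating prevents. Aggregation depends much more on well shape, the number of cells per well and the quality of the coating, and two plates of uniform spheroids show that those are working. I'd keep using this master, with no smoothing or reprinting.

If a later plate shows cells sticking or spreading on the floors, look first at the coating, particularly trapped bubbles that kept it from wetting the wells. Spinning the plate for a few minutes with the coating solution in it usually clears them. It's also worth setting aside a good early PDMS copy, so you can cast a replacement master in epoxy if the printed one ever chips or lifts.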